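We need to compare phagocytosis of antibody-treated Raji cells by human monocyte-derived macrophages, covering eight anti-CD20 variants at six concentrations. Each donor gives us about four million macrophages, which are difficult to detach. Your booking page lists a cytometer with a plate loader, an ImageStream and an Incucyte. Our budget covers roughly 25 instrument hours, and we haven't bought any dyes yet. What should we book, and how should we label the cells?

Book the Incucyte and label the Raji with pHrodo Red, using the amine-reactive ester or the Incucyte cell labelling kit. The macrophages stay attached, and the dye brightens in acidic phagosomes, so bound targets contribute little. Check that the instrument has a red channel, or buy the orange kit if that matches its optics.

Differentiate the monocytes directly in flat 96-well plates, aiming for 15,000 to 20,000 macrophages per well. Your 48 conditions in duplicate, plus controls, fit on two plates and use under 2.5 million cells. Put one full replicate on each plate. Include no antibody, an isotype control, Raji alone, cytochalasin D and a rituximab reference. Tenfold steps from 10 µg/mL to 0.1 ng/mL make a reasonable pilot range, which you can then tighten.

Use Raji that are over 95% viable, since dead cells get eaten without antibody. Wash away all protein, label according to the kit, and wash in complete medium. Titrate the dye first, checking that the cells are dim in medium and bright in pH 4 to 5 buffer. Incubate with antibody for 20 minutes, then add three to five Raji per macrophage.

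Image two to four fields per well at 10x every 30 minutes for four hours. A three hour pilot and four donors at five hours each uses 23 hours. Measure integrated red intensity, normalised to macrophage confluence scanned before adding targets, and fit the area under each time course against concentration. Compare EC50 and maximum uptake within each donor, as Fc receptor genotype affects the response.

The plate cytometer is the better choice if you need the percentage of macrophages eating, but requires detachment, ideally from temperature-responsive plates. For that, use CellTrace-labelled Raji, CD11b for macrophages and CD19 to flag uneaten targets. The ImageStream is too slow for the full screen, so keep it for confirming internalisation with your best two variants.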